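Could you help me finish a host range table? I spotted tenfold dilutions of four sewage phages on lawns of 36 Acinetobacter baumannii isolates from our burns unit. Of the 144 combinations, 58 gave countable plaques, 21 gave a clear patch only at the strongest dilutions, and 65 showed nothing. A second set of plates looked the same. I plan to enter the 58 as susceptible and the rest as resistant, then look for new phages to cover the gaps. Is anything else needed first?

A spot score records what a phage does to cells growing on agar, and A. baumannii can behave differently in broth. A phage that leaves no mark, or only a clear patch, may still multiply on that isolate in liquid. Changes in capsule production are a possible but unproven explanation. Your second set of plates shares the bias of the first, so accept the 58 and treat the other 86 as unresolved.

1. For each phage, choose an indicator strain on which it gives countable plaques. This need not be its propagation host, and a capsule-deficient mutant may serve. Titrating on the unresolved isolate would simply reproduce your blank result.
2. Dilute an overnight culture of each test isolate 1:100 into 6 ml LB. Add phage to about 10^4 PFU/ml and shake triplicates at 37°C.
3. Include a known host, phage alone to measure carryover, and bacteria alone to reveal prophages or inhibitors that affect the indicator.
4. Grow for three days, transferring 1:100 into fresh broth after days one and two.
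5. Sample before each transfer and at the end. Filter out the cells and titre on the indicator.

Without replication, a starting titre P0 falls to at most P0/100^k after k transfers. That leaves about 1 PFU/ml here, whereas a 5 µl spot detects 200 PFU/ml. Enter "replicates in liquid" if the phage stays detectable and well above carryover with clean controls. Enter "no infection detected" if it vanishes while thriving on the known host. Repeat late or single-tube positives from the original stock, since they may be mutants.

Keep separate lawn and broth columns. If treatment is the goal, also compare OD600 curves with and without phage at a multiplicity of infection of 1, using readings before clumping, roughly the first ten hours. Those curves measure suppression and cannot replace the titrations, because phages can replicate without slowing growth.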